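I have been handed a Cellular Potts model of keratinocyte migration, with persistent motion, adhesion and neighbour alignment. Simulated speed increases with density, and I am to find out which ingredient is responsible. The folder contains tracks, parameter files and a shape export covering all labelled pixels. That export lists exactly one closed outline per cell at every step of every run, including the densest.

Could the increase be spurious? That happens when propelled Potts cells break into fragments and leak through their neighbours, and enforcing connectivity can then reverse the trend. But one outline per cell throughout means that these cells already stay whole. A constrained rerun has no fragmentation to remove, so I can go straight to mechanisms.

I will switch off alignment, repeat the density series, and then do likewise for adhesion. Alignment is my first candidate, because cells heading the same way obstruct each other less. I will compare the resulting speed and persistence curves with the originals.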